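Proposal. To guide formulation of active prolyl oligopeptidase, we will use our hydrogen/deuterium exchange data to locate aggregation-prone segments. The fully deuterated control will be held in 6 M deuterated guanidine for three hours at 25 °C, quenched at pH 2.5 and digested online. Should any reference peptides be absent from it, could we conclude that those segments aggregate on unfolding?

Review. This inference assumes that the chain stays intact through a long hold with its own catalytic machinery. Reactions that nobody has stopped carry on, and the resulting absence is easily blamed on something else. The protein-trimming enzyme ACE2 loses its purification tag during culture, probably by its own action, and so looks poorly expressed.

Your equivalent of the tag is any stretch containing proline or alanine, after which this enzyme cuts. Molecules slow to unfold probably digest the others. You could label soluble segments as aggregation-prone, and lose their back-exchange corrections as well.

Although the evidence is only qualitative, prolyl oligopeptidase can cleave itself under these very conditions, notwithstanding its preference for short substrates. Please add a control pretreated with a tight-binding active-site inhibitor, initially at 13-fold excess for 30 minutes, with inhibition confirmed before denaturation. Retain a solvent-only tube, as a covalent inhibitor may make the catalytic peptide undetectable at its normal mass. Rescue of the missing peptides would point to self-cleavage. Consider aggregation only for those missing from both tubes, after excluding incomplete inhibition and altered pepsin digestion.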